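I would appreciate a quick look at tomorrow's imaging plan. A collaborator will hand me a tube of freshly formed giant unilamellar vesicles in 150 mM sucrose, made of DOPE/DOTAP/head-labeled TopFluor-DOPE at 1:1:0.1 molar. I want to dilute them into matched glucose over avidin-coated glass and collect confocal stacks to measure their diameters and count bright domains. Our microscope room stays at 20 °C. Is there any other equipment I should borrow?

Your setup is enough. Temperature matters for this composition during electroformation, which yields nothing usable unless the chamber is cooled, and calls for three hours at around 3 °C with increased AC amplitude. Your vesicles will arrive with that step behind them, and once formed they can be imaged at room temperature, so you have no need of a cold stage. Add them to the glucose, give them 30 minutes to settle at 20 °C, and collect your stacks as you intended.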